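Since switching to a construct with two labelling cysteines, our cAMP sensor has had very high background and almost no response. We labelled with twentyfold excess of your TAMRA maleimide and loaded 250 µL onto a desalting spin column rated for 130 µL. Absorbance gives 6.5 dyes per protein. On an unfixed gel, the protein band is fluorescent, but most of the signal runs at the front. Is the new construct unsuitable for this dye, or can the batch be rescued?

The batch can very likely be rescued, and nothing here suggests that the construct is unsuitable. Two cysteines cannot account for 6.5 dyes per protein, and the fluorescence at the gel front is free dye. The column was loaded at nearly twice its capacity, so dye came through with the protein, and its background would swamp any cAMP response.

To clean up the batch:

- Split it across fresh, equilibrated columns at no more than 100 µL each, or use one rated for the whole volume. Expect to need two passes.
- If dye persists, use dye removal resin or gravity gel filtration. With a His tag, you can also bind the protein to nickel resin, wash until the washes stop fluorescing, then elute and desalt. Dialysis alone is slow because TAMRA sticks to protein and membranes.
- Repeat the unfixed gel, stopping before the front runs off. Once nearly all the fluorescence is in the protein band, remeasure the labelling ratio, correcting A280 for the dye. You want close to two.

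Then test about 20 to 50 nM sensor with and without saturating cAMP (100 µM is usually ample), alongside the previous construct if you have it.

If the gel is clean but the response is still weak, the labelling ratio points to the next step:

- A ratio well below two suggests incomplete labelling, and singly labelled protein adds background if the sensor relies on the dyes quenching each other. Reduce with TCEP, remove it, and relabel.
- A ratio well above two suggests labelling of native cysteines or lysines. Check the sequence and keep the pH below 7.5. Paired TAMRA dyes distort the spectrum, giving a stronger peak near 520 nm, so confirm the ratio on denatured protein.
- A ratio near two suggests that the dye positions impair binding or barely sense it, so try moving one cysteine.

For the next batch, use about fivefold dye per cysteine at pH 7.0 to 7.2 for two hours at room temperature, and quench with DTT before desalting.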